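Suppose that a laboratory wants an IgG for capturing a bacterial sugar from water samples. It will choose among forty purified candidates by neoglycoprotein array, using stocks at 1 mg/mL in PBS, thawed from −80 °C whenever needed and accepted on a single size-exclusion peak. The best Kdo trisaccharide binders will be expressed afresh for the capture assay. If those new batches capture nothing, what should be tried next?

The material used for selection and the material put to work have different histories. When an activity appears only in the more heavily handled sample, the handling may have created it. Stress can confer binding on proteins, probably by partly unfolding or aggregating them, and a screen for the strongest signal may then select for damage.

Here only the screening stocks were frozen, and the Kdo trisaccharide happens to be a spot prone to freeze–thaw artifacts. The winners may never have recognized it, in which case optimizing capture conditions would be wasted effort.

The next step is to put the fresh, unfrozen batches on the array beside the old stocks. IgG frozen without a stabilizer can look falsely selective despite a single chromatographic peak, so a signal confined to the old stock points to damage. If that is found, rescreen fresh preparations, adding trehalose to 0.2 M or BSA to 1% before freezing single-use aliquots. Neither is known to repair old stocks. Assess quality at the artifact-prone spots, including dinitrophenylated BSA, with an identically stored anti-protein control, and confirm any Kdo hit independently.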